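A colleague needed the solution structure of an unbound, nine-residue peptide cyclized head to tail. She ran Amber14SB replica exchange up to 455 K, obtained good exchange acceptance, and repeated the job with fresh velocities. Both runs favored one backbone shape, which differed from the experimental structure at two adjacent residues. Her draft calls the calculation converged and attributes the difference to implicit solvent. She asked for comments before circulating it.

The attribution is premature. Both runs faced identical barriers, and good acceptance does not show that adjacent ψ angles ever flipped together. Plot those angles over time, since absent or one-way transitions mean unequilibrated populations. Raise only the temperature ceiling until crossings recur, and see whether the shape loses weight at 300 K. Next vary the sampler and the ψ parameters, one at a time. Until then, call trapping likely but unconfirmed. To predict the structure, take the largest cluster from equally pooled protocols, which tend to share the native basin but not their mistakes.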